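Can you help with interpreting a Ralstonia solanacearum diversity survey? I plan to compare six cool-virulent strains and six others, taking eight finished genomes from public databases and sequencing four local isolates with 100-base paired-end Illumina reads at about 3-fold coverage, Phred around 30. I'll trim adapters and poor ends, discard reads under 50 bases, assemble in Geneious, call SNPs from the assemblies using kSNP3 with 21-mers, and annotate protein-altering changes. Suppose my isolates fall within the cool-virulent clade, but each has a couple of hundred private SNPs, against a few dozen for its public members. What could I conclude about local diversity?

Calling SNPs from assemblies works well for finished genomes or deeply sequenced drafts, in which many reads outvote each sequencing error. kSNP3 relies on that accuracy: given an assembly, it treats a different central base between matching ten-base flanks as a SNP, without knowing its read support. The eight public genomes probably meet this requirement, but the four local ones need checking against it.

At 3-fold average coverage, roughly 5% of positions have no reads, 15% have one and 22% have two, even before trimming and the uneven coverage of a GC-rich genome. In about 5.7 million bases, some 850,000 therefore rest on one read. Phred 30 means one error per thousand bases, giving roughly 850 errors there, with more possible where two reads disagree. Some will be lost in unassembled reads or at contig ends, but only about a fifth need survive to explain the excess. Trimming cannot remove these isolated miscalls. Because they are mostly random, they will appear as private SNPs, and roughly three quarters of those in coding regions will look protein-altering.

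Missing sequence is a second concern, since it shrinks the shared SNP set and hides some real variants. It is unlikely to overturn clade placement, however, because many lineage-defining sites will remain and random errors seldom reproduce them.

The isolates can therefore reasonably be assigned to the cool-virulent clade, but the counts do not show greater local diversity. The likeliest explanation for the excess is sequencing error, which affects precisely the four local genomes. Resequence them to roughly 30- to 50-fold coverage, map the reads to a close finished reference, and require about ten reads with near-unanimous support per call, comparing all strains over the same callable sites. The private counts will probably fall sharply. Until then, neither the long terminal branches nor the private protein changes should be interpreted.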